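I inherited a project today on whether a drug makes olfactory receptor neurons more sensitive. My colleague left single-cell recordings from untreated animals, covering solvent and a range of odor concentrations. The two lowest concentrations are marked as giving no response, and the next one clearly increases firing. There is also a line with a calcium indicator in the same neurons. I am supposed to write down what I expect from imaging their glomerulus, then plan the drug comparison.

When similarly tuned axons converge, their responses add in proportion to their number, while independent noise grows only with its square root. That means I cannot copy those two nulls into my imaging predictions. Each electrode recording sampled one neuron, but each image will pool dozens. Even the average of my colleague's files represents far fewer cells than I will see in a handful of animals.

First I need to know how much firing could be hiding. I will take the confidence interval at each weak concentration as a bound and use the dose-response curve to pick a plausible increase, Δr. Next I will measure the trial-to-trial standard deviation of the rate, σ. If firing is roughly Poisson, that should be near √(r/T), for baseline rate r and counting window T.

Then I can calculate d′ = Δr√N/σ for N labeled axons. If Δr/σ were 0.3 and N were fifty, I would get about 2. Correlated firing and optical noise will eat into that, but with good labeling I would predict a small signal just below the spiking threshold. Much further down, there may be nothing to resolve.

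At the microscope, I will draw one region around all the labeled terminals, calculate ΔF/F and average repeated presentations within each animal. I will believe a response if it exceeds solvent and increases with concentration, especially if postsynaptic cells respond too. The direct evidence covers just one odor-receptor pair, with pooling the likely explanation, so I must bracket threshold using our own delivery system.

The drug comparison also needs new spike dose-response curves, with and without treatment. Terminal calcium can rise while firing stays put, or hold steady while firing falls. Neither imaging outcome would settle sensitivity alone. If the measurements disagree, I will look at presynaptic inhibition, synapse number and terminal calcium regulation before claiming a hidden change at the receptor.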